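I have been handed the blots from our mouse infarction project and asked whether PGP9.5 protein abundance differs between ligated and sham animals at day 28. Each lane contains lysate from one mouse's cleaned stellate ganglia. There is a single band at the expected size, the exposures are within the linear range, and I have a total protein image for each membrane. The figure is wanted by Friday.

Most people would start by normalizing each band to total protein, and I see no reason to depart from that. I would hesitate if someone were inferring nerve supply from ventricular lysate, where cardiomyocytes contribute much of the PGP9.5. These samples are stellate ganglia, which lie outside the heart and contain no cardiac muscle, and the question concerns the protein itself.

I will divide each band by its lane's total protein, scale to the sham mean on that membrane, and compare groups with one value per mouse. The axis will read "Relative ganglionic PGP9.5 abundance."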